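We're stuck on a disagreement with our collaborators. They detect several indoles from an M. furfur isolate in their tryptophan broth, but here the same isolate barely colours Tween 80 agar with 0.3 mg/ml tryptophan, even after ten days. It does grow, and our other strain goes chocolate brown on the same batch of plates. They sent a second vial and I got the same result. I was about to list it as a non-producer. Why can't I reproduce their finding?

The likeliest cause is your medium. At this tryptophan level, Tween 80 agar can leave a capable producer pale while another strain browns, so your positive control doesn't rule it out. Pigmentation also depends on carbon and inorganic sulfur supply, and this agar's lack of added sulfur is a plausible but unproven explanation.

Many indoles are also colourless or detectable well below visible levels. And check whether your recipe meant 0.3%, since pigment agar commonly uses 3 mg/ml.

Grow both strains on peptone-free modified Dixon agar (per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar) with 0, 0.3 and 0.5 mg/ml tryptophan at 30°C for up to ten days. Tryptophan-dependent browning would implicate your medium.

If it stays pale, try 3 mg/ml and their exact broth, then send them ethyl acetate extracts, including uninoculated controls, since tryptophan breaks down by itself. Indoles from pale plates would point to detection. For now, record it as weakly pigmented on Tween 80 agar.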